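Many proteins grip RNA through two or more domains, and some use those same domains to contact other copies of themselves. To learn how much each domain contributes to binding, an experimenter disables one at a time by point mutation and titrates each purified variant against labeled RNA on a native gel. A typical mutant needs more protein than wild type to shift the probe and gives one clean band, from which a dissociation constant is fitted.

One band need not mean one protein per RNA. Disabling a domain can weaken binding yet produce a larger, slower complex, apparently through multimerization. Before interpreting the constants, size the mutant and wild-type complexes by gel filtration at three or more protein concentrations spanning the binding transition. A steady peak suggests a defined complex, while rising mass suggests multimers. Assign ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] to the domain only when stoichiometries match. Otherwise, the ratio mixes RNA binding with protein assembly, so report each Kd as apparent, together with the sizes.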